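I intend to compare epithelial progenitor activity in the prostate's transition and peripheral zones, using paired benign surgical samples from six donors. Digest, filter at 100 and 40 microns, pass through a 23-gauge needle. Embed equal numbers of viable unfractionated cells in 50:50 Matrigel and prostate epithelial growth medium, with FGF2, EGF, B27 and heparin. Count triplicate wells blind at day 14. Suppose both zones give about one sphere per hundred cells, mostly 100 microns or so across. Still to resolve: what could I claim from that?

Let's start with what this assay was built on. Prostate sphere culture was worked out largely with dissociated mouse prostate and then extended to human tissue. It relies on a mostly single-cell suspension, a matrix that limits aggregation, and epithelial cells, mainly basal, that proliferate under these conditions. Benign human tissue from both zones has those cells, and our filters, needle and Matrigel reasonably cover the rest.

Surgical tissue also carries blood-lineage cells, so could we be counting those? To distort a yield of one per hundred, they would have to make a sizeable share of our spheres. A solid 100-micron sphere holds roughly a few hundred cells. Mature leukocytes won't expand like that on EGF and FGF2, and blood progenitors are rare and lack their cytokines here. We can set that aside.

Then we look at our denominator, which includes stroma and leukocytes. If one digest were half as epithelial as the other, equal counts would hide a twofold difference per epithelial cell. Some imbalance is plausible, especially with transition-zone hyperplasia, but it leaves our measurement per viable cell intact. We would need EpCAM staining of the input to go further.

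So we can claim that both zones contain epithelial cells with sphere-forming progenitor activity, at similar frequencies of about 1% of viable dissociated cells and with similar growth over 14 days. The paired confidence interval tells us how large a difference we can exclude. Claiming self-renewal or multipotency would take serial passage and lineage staining.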